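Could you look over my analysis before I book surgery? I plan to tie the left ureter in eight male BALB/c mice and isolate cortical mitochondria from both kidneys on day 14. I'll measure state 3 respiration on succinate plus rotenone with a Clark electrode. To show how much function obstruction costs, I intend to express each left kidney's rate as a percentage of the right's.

Your denominator will itself be about half normal, because mitochondria from the right kidney are impaired too. A result near 100% could therefore mean that both sides are damaged.

Book sham operations as well, and collect those animals' left kidneys on day 14. Compare sham, contralateral and obstructed preparations as three groups. Check the right kidney against sham for everything you measure, since a normal result elsewhere, such as on pyruvate plus malate, doesn't clear it. Express both kidneys' rates as percentages of the sham mean.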